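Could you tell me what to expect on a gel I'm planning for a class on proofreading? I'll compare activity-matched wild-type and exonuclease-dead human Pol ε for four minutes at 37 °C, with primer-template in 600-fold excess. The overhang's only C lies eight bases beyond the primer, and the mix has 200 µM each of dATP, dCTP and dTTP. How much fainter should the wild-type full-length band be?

People often worry that enzyme will rebind stalled products and even out the lanes, but your DNA excess makes that rare.

What I would question is the assumption that an enzyme good at removing errors in general will remove the particular one you force. If that error survives, disabling the removal step has little effect.

Your mix forces an error opposite C, and there the wild-type band may be no fainter at all. Human Pol ε mostly puts in A at this position and can carry on about as often with its exonuclease as without it. The A may escape editing, but the mechanism isn't established. Your students could conclude that proofreading does nothing.

Other groups' results are mixed, so try it before the class, beside a template with a single A, G or T. For example, use a single A, leave out dTTP, and keep your DNA excess and 200 µM of the other three nucleotides. Don't count on rescuing C by changing its neighbours or dropping to 80 µM. Teach with the new template once you've confirmed that it gives weaker wild-type bypass.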